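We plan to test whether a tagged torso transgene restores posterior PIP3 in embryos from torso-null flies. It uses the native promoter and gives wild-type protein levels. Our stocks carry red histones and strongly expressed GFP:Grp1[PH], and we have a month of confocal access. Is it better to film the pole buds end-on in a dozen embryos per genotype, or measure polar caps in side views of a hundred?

Accepted answer: Overexpression is the standard complaint about rescue constructs, but your wild-type protein levels put that to rest.

The harder requirement is that failed rescue must look different from successful rescue. An indirect reporter supplied in bulk may not meet it, because other binding sites can preserve its distribution after the intended target has fallen.

That is a real risk with your caps. Embryos with no maternal Torso still concentrate this sensor at both ends, and the caps can look larger. Nobody has established why, although it may turn to other phosphoinositides when PIP3 is low. A completely dead transgene could therefore give you a hundred handsome caps and be declared functional.

Film the buds, in wild type, nulls and nulls carrying the transgene. With a 60× oil objective, collect 20 µm from the coverslip in 1 µm steps every 30 seconds. Segment each bud and its nucleus, divide mean raw membrane intensity by mean cytoplasmic intensity, and average to one value per embryo per frame. Set cycle 10 metaphase as time zero and plot the previous 300 seconds too. Alignment matters because, from the little evidence there is, nulls resemble wild type at minus 150 seconds and are lower at zero. Specify metaphase for your comparison in advance, and claim rescue only if the nulls fall below wild type there and the transgene brings the ratio back up.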